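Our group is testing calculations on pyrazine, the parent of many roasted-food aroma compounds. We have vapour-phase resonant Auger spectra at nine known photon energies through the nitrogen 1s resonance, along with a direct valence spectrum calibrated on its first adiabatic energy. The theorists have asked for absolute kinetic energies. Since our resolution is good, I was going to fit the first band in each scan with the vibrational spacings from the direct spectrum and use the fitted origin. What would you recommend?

Base the scale on the band whose outline is least affected by the resonance. Pyrazine has two equivalent nitrogens, and exciting them can break symmetry and activate modes missing from your direct progression. Together with redistributed intensity, this can conceal the origin even at high resolution. A convincing fit could start one vibrational quantum late and make every kinetic energy too high by that amount.

Bring the direct and resonant spectra to a common resolution. For all nine scans, superpose each isolated one-hole band on its direct form, scaling and sliding freely. Pick the most consistent band that retains a distinct, measurable peak. You cannot know beforehand which it will be, and the first origin still qualifies if it stays unmistakable.

Set BE_ref to the chosen peak's own binding energy in the direct spectrum, which may differ from the band's adiabatic energy. Measure its position, KE_ref, in each scan, then add Δ = (hν − BE_ref) − KE_ref to the axis.

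Give the theorists error bars covering BE_ref and leftover shape differences. If all bands distort, use a calibrant gas under identical analyser settings.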